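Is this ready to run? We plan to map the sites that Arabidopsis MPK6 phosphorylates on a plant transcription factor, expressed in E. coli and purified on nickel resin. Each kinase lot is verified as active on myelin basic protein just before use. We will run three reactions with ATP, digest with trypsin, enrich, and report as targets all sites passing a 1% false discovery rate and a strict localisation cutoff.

Most people would first ask whether the kinase is active, but your lot test covers that.

What concerns me is that every sample gets the treatment. Without untreated samples, anything that the material or procedure contributes looks like an effect, and stricter identification filters won't remove it, because it can be perfectly real.

In your case, a phosphate from the expression host, a contaminating enzyme or an earlier injection could pass both cutoffs. You might then spend months making plants with mutations at a residue that MPK6 never touches.

Substrate from E. coli can yield convincing phosphosites with no kinase added, and they tend to appear intermittently. Labs have had mixed results and the origin is unresolved, so for your protein this is a suspicion to test. Add at least three reactions containing the same substrate batch and ATP without MPK6. Take them through identical digestion, enrichment and MS, and inject them first. Compare peak areas across all six runs, normalised to β-casein added before digestion, and attribute only sites that rise reproducibly above those controls.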